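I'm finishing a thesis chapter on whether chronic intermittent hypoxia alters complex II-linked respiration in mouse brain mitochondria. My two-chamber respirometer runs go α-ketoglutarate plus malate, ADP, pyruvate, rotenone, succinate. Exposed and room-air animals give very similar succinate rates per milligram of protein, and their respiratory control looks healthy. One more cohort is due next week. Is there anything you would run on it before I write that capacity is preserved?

Yes, run it with glutamate. Rotenone does not cancel what you added earlier. Your α-ketoglutarate probably sustains enough oxaloacetate to restrain complex II, whereas glutamate clears it by transamination. That restraint can flatten a difference of around 20% in well-coupled mitochondria.

In chamber A, start with 10 mM glutamate and 2 mM malate only. Add 2 mM ADP and 10 mM pyruvate, then roughly 1.5 µM rotenone and 10 mM succinate, titrating to check sufficiency. Let this plateau decide your conclusion. Finish with atractyloside for the non-phosphorylating rate.

In chamber B, put the same isolate through your present sequence. Using the succinate plateaus, 1 − B/A gives the suppression. Measure it for every mouse, because the supporting evidence is slim and exposure might change its size. For the same reason, don't scale up your earlier cohorts.

Then repeat A with succinate before rotenone. If both glutamate protocols show matching groups, you can report similar capacity. Describe the earlier results as obtained with α-ketoglutarate, malate and rotenone, with possible masking by inhibition.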